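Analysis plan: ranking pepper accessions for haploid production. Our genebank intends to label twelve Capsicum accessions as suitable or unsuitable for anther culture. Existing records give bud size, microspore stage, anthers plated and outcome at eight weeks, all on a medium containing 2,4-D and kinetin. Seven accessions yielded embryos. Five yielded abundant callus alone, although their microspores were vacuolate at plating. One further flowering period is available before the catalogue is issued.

No accession will be labelled unsuitable from these records, because they confound poor embryogenic ability with a poor match to one medium. Eggplants that merely callus on 2,4-D and kinetin can form embryos directly within a month on an auxin-free formulation. That evidence covers one family, and transfer to pepper is an assumption to be tested.

Each callusing accession will supply three replicates of 15 staged anthers to each of two media: the current one, and 2.2 g/L MS with vitamins, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite. Both arms will share bud chilling (4 °C, 24 hours), dark incubation (35 °C, eight days) and subsequent culture (25 °C, 16-hour diffuse light).

The primary outcome will be normal embryos divided by anthers plated, per dish, at one and two months. Callus will be reported separately, excluding filament growth. Cytometry and donor-heterozygous markers will establish origin.

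Rankings will state the medium used. Any difference will be attributed to the whole formulation, since several ingredients change together.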